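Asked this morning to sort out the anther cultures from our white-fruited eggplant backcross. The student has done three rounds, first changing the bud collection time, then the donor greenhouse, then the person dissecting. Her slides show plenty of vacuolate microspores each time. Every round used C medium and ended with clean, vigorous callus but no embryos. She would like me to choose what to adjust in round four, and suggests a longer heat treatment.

The induction medium is the thing she has never varied. With good staging and only callus, I suspect this genotype is poorly suited to C medium's sugar-rich 2,4-D and kinetin formula. Further handling changes could easily end the same way.

Round four will compare C with MS plus vitamins at 2.2 g/L, sucrose at 15 g/L, zeatin riboside at 2 mg/L and Gelrite at 7 g/L. Each gets 45 anthers split across three replicates. Lines that only callus can produce embryos directly on this, though experience is too limited for me to promise it.

Both groups get identical handling: buds chilled for 24 hours at 4 °C, sterilised, and anthers placed concave face down. Heat stays at 35 °C for eight dark days, followed by 25 °C, 16-hour diffuse light and, after induction, R medium every 15 days.

She should look from week one and count embryos separately at a month, ignoring filament callus. We will verify regenerants by cytometry and markers. Any improvement belongs to the whole recipe, since several ingredients change together.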